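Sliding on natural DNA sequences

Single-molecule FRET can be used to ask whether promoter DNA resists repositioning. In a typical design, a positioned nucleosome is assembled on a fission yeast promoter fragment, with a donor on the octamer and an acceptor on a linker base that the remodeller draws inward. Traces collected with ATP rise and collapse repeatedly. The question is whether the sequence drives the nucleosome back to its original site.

The acceptor lies on DNA that must enter the core. A dye there may itself hinder sliding, producing the very collapses one would like to attribute to sequence. This possibility rests on a single enzyme and label site, and experience elsewhere is mixed, so it must be checked on the promoter fragment itself.

The essential comparison is a native-gel sliding assay of entry-labelled, exit-labelled and unlabelled nucleosomes that are otherwise identical. For each lane, note where products migrate and express their intensity as a share of all nucleosome intensity. If only the entry-labelled sample lags, collapses cannot safely be blamed on the promoter. Follow movement with an exit-side dye instead, retaining a long entry linker.

Binding is a second source of false movement, capable of roughly half the FRET increase with no fewer collapses. Record substrate alone, then enzyme with no nucleotide, a non-hydrolysable analogue or ATP. Compare peaks and collapse frequencies in one octamer labelling class after removing blinking and bleaching. Hydrolysis accounts only for what exceeds the controls.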